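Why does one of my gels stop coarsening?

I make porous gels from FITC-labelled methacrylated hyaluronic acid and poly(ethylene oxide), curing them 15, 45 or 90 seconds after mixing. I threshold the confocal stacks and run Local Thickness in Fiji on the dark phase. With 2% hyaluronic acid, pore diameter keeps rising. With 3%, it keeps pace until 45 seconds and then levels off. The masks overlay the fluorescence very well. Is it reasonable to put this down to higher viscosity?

Most people would try other thresholds or train a better classifier, get the same plateau, and decide it is real. Neither check catches matrix droplets trapped inside coarsened pores, because those are segmented correctly. Local Thickness must fit its spheres around them, so a tiny central droplet can halve the inscribed diameter, while an off-centre one costs less. If only your 3% gel contains them, it will seem to have stalled.

1. Scroll through the raw stacks for all conditions, starting with 3% at 90 seconds, and look for bright spots within pores. If there are none anywhere, skip the filling below.
2. Compensate for signal loss with depth, segment, and save that mask for phase fractions.
3. Run 3D connected-component labelling on the bright phase and pick out objects wholly surrounded by pore. Judge those touching the stack edge by eye. Don't use Fill Holes on individual slices, since it erases real struts seen end-on.
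4. Duplicate the mask, turn the confirmed islands into pore, and note what fraction of the volume they occupied. This is the step that removes the bias.
5. With the voxel calibration checked, rerun Local Thickness on both masks for every gel. Report its mean as a volume-weighted diameter.
6. Draw wall-to-wall lines straight through any droplets. Filling makes geometric sense but has little testing behind it, so these lines are your validation. Measure droplet-free stacks too, as manual and automated sizes can differ anyway. If droplets cannot be separated from walls, use the manual values and flag them.
7. Make sure the pores fit within the stack depth. Otherwise, image deeper or use in-plane widths for everything.

Now replot diameter against time. If the 3% curve catches up, inclusions caused the plateau. If it still lags and the manual widths agree, viscosity is worth investigating.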